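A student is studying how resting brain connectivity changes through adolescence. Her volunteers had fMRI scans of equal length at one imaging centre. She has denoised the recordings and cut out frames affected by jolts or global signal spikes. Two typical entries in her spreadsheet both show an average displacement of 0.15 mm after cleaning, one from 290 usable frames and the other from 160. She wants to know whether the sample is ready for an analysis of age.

**1. If connectivity proves unrelated to average displacement, is she finished?**

No. That average describes only surviving frames and treats those two volunteers as identical. The one with 160 frames may have noisier or biased connectivity. If younger volunteers lose more frames, this could resemble development.

**2. What should she calculate?**

She should correlate every connection across volunteers with mean displacement, scrubbed-frame count and proportion retained. The last two are equivalent here because scan lengths match. Permuting each measure gives a null distribution, which should share over 95% of its area with the observed one. This cutoff is conventional and does not clear every connection.

**3. What if only the data-loss checks fail?**

She should still reconsider denoising, inspect scans, and exclude unusable images and extreme outliers, such as retention below Q1 − 3 × IQR, where IQR is the interquartile range. After rechecking everything, she may remove the lowest-retention volunteers one by one, but should change denoising if many must go. She should finish before testing age and report overlaps before and after exclusions.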